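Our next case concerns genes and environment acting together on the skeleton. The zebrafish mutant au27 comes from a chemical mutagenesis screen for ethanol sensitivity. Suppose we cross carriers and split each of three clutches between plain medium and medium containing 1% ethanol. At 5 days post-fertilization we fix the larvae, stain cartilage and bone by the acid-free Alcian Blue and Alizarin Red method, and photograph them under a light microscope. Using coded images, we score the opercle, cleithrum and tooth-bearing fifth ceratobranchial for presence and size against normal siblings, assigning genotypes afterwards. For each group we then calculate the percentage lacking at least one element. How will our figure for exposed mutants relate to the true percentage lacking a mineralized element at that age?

Your figure depends on whether an unstained element really lacks mineral. Ethanol can slow development, and a faintly mineralized bone might escape detection by Alizarin Red under ordinary light. To inflate the percentage appreciably, though, many exposed mutants would need to sit in the narrow interval between first mineral deposition and visible staining. You have chosen some of the earliest bones to mineralize: all three normally stain by about 3 to 4 days and are distinct by day 5. A modest delay should therefore give smaller red elements, which your separate size score captures. A delay severe enough to leave an element unmineralized counts as a true absence under your definition.

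Loss of mineral during processing would be more serious, since acidic Alcian Blue can decalcify tiny larval bones. Your acid-free method avoids that, and normal siblings stained alongside will reveal a failed batch. There is little reason to expect substantial loss here.

Your percentage should therefore be close to the true percentage of exposed mutants lacking a mineralized element at 5 days, with at most a small upward bias from borderline specimens. Any doubtful ones can be checked using Alizarin Red fluorescence. The result describes mineralization at that age, so you would need older larvae only if you wanted to claim that the bones never form.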